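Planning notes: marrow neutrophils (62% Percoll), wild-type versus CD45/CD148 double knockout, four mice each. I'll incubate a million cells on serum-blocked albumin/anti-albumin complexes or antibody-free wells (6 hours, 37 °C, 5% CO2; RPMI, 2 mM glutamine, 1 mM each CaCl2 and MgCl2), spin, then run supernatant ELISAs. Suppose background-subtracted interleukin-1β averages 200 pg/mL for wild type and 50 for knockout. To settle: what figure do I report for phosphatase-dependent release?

The subtraction is simple, so what matters is whether the two values measure comparable responses. I'm assuming that each mouse's antibody-free wells supply its own background, which removes spontaneous release and any response to albumin or blocking serum alone.

One concern is the cell source. A 62% Percoll preparation enriches neutrophils but leaves some other marrow cells, and monocytes can make much more interleukin-1β per cell. Unequal neutrophil numbers alone would have to differ about fourfold to explain your result, which is implausible after enrichment. A monocyte contribution is more credible, but to create the gap without any signalling defect, monocytes would have to supply most of the cytokine and be several times scarcer in the knockout preparations. Nothing here suggests that, and Ly6G/Ly6C staining would show how firmly you can attribute the release to neutrophils.

The other concern is the medium. RPMI is rich in phosphate, so adding 1 mM calcium can produce calcium phosphate particles, which can promote interleukin-1β release from primed cells. Antibody-free wells would not remove a synergy between particles and immune complexes. This could affect the absolute yield, but both genotypes receive the same medium, and the difference would still require both antibody and the phosphatases. It would matter mainly if you claimed that immune complexes alone were sufficient for release.

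Report 150 pg/mL as the CD45/CD148-dependent component under these conditions, which is a 75% reduction from the wild-type response to immune complexes. Give the 200 and 50 pg/mL means alongside it, with the culture volume and an interval based on the four mice per genotype. The remaining 50 pg/mL is release that persists without either phosphatase, and the double knockout does not tell you how the dependent portion divides between them.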